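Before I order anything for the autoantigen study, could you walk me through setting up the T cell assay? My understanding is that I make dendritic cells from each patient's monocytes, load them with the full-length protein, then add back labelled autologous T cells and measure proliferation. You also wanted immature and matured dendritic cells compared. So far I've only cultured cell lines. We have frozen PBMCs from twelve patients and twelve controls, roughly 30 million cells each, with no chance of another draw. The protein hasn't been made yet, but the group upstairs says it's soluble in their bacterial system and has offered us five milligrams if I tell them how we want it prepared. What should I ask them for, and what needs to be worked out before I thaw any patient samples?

Ask for low-endotoxin protein, ideally below 1 EU/mg, because LPS would mature your immature dendritic cells and erase the comparison. I'd request ClearColi expression or Triton X-114 washing, followed by ion exchange and gel filtration. Even with ClearColi, include polymyxin B resin, checking recovery on a small portion first. It can reduce other contaminants, probably lipoproteins, that may partly mature your cells. Specify over 95% purity, confirmed mass, measured endotoxin and sterile, detergent-free aliquots around 1 mg/mL. Get an irrelevant protein prepared identically, since many people's T cells recognise E. coli contaminants. Mammalian expression is the fallback.

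Your outline is right, but rehearse on frozen healthy donor PBMCs. Isolate CD14 cells, refreeze the remainder, and culture for five days in GM-CSF and IL-4, about 50 ng/mL each. Load with 10 µg/mL protein, then mature half overnight with TNF, IL-1β, IL-6 and PGE2. Wash, combine 10,000 with 100,000 CellTrace-labelled T cells per round-bottom well in 5% human AB serum, and read after seven days. Include unloaded, irrelevant protein, tetanus toxoid and anti-CD3/CD28 controls.

Before touching patient samples, confirm that the protein alone doesn't raise CD83 or CD86, tetanus responses are reproducible, and yields cover your layout. Cleanup may be incomplete, so also compare your working dose with buffer on THP-1 NF-κB reporters with added TLR4, MD2 and CD14, as TLR4-only or low-CD14 lines can miss these contaminants. Expect roughly half a million to a million dendritic cells per donor. Autoreactive cells are rare, so plan at least six replicate wells and define a positive beforehand.

Run patients and controls together, reserving a vial each if possible. If practice yields are poor, direct PBMC stimulation saves cells but sacrifices the maturation comparison.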